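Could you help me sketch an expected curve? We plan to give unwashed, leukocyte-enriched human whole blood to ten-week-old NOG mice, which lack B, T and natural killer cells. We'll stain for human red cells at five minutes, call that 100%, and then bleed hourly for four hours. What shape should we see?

Most people would worry about antibodies against human cells, but mice without B cells make none. I'd look instead at the unwatched interval before your first sample. Whatever leaves quickly is already missing when counting starts. Microbiologists meet this when counting Anaplasma by the compartments it forms inside cells: by the next day many have emptied, and the tally is low. Your undercount would be the denominator, inflating every later point.

In the closely related NSG mouse, human cells are partly sequestered by five minutes. With your product, that baseline sits in a trough, so red cells tend to climb above 100% over two to four hours, apparently by re-entering the blood. I suspect NOG mice do likewise, so sketch a rise with no opening dip. To check, sample a pilot closely from one minute, include about 20 µl of washed fluorescent mouse red cells, and divide each human-to-mouse-tracer ratio by the ratio injected.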